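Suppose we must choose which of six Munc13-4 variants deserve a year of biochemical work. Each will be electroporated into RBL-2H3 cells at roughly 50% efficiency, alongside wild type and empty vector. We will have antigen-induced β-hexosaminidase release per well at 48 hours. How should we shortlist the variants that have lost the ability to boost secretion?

At 50% efficiency, half the cells supplying enzyme express no variant at all. Let f be the expressing fraction, B the control release and D the extra release in expressing cells. Assuming equal enzyme content and independent responses, a well reports

R = f(B + D) + (1 − f)B = B + fD.

The shortlist depends on distinguishing fD from zero. Even wild-type Munc13-4 barely raises release in unselected cultures, so working variants could look inactive.

One day of G418 lifts f to about 0.9 and makes the wild-type effect marked. Reduced dilution is the likely explanation, but D may also grow if expression per cell rises. Dividing by f therefore cannot replace selection.

Verify mammalian neomycin resistance on all eight plasmids and at least double the starting cells. Treat every culture, including empty vector, with 0.6 mg/ml G418 from 24 to 48 hours. Then measure stimulated and spontaneous release from equal numbers of viable survivors. Shortlist the variants that express well yet fall reproducibly below selected wild type.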